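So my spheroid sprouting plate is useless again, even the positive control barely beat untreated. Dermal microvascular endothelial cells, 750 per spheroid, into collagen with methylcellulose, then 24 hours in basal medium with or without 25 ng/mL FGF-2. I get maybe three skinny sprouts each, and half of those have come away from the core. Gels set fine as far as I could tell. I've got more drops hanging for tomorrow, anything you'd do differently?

My best bet is that the cells are starving, since thin, detached sprouts fit poor survival in bare basal medium. Tomorrow I'd change these:

- Compare your current medium with about 2% final serum, each with its own untreated control.
- Add 25 ng/mL VEGF-A, alone and with a fresh FGF-2 aliquot. Include FGF-2 alone too. If only the VEGF wells respond, make that your positive control.
- Check that the collagen is near pH 7.4 before adding spheroids, because it can set at a pH that harms cells.

Harvest by 24 hours with wide-bore tips and score about ten spheroids per condition, skipping any touching plastic. Keep a set until 48 hours. If everything stays poor, thaw an earlier passage and run HUVECs alongside to separate cell trouble from gel trouble.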